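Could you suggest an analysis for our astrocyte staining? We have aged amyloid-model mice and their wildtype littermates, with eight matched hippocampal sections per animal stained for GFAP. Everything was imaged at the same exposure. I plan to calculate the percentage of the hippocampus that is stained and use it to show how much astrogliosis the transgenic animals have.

Measure clustered coverage too, and report both values by subregion. Astrocytes gain GFAP around plaques but may lose it elsewhere, so the whole-hippocampus percentage can fall below wildtype despite clear focal astrogliosis.

1. Outline the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.
2. Apply one fixed threshold to calibrated 8-bit images.
3. Filter that same mask with ImageJ's Analyze Particles, using size 1400–Infinity µm², unrestricted circularity and Show set to Masks. Skip watershed and hole filling.
4. Pool sections for each mouse and region. Total coverage is 100 × summed positive area / summed region area. Clustered coverage is 100 × summed retained area / summed region area.
5. Compare genotypes, accounting for litter and multiple comparisons.

The cutoff is a starting point for 40 µm sections at 10×. Before comparing groups, confirm that it drops most isolated cells and keeps clusters.

Higher clustered coverage with flat or lower total coverage suggests a focal response. Results across labs are mixed, and total coverage usually rises, so check your own pattern with mask overlays and nearby settings.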